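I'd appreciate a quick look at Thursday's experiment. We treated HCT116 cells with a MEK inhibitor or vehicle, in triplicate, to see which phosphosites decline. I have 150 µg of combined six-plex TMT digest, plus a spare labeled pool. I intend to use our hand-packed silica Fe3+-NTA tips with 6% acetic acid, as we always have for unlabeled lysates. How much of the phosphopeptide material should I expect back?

Probably less than you are used to, because that much acid can keep TMT-labeled phosphopeptides from sticking. Plan on loading in 0.5% acetic acid, with no acetonitrile and a pH near 3.

There is no dependable stock percentage, so divide your spare pool between the two buffers before Thursday. Collect everything that runs through, washes included, then dry it, desalt it and enrich it again at 0.5%. For each peptide, the first eluate's share of the combined area gives a best-case recovery. Judge by that and by precursor intensity, as even a very pure eluate can represent a poor yield.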